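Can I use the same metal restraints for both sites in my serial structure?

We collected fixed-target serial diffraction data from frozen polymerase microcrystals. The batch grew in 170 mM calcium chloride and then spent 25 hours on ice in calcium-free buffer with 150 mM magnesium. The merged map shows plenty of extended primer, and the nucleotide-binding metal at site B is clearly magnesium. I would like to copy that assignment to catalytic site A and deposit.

Best answer: Try a mixture before copying anything. However you collect the data, A may still be 70-80% calcium. B can turn over while A lags, and extended primer only tells you that catalysis happened sometime during the soak.

Enter calcium and magnesium as alternatives at 0.7 and 0.3, cap their total at one, and hold their B-factors close to their ligands'. Let B and product refine separately. That percentage comes from just one crystal form, and your microcrystals could have exchanged fully, so check convergence from several starts and inspect an anomalous map.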